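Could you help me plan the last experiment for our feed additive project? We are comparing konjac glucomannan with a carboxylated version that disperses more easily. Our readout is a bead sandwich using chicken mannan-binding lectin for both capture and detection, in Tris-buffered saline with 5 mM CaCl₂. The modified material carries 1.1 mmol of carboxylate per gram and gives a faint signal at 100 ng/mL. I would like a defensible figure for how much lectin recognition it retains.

Make calcium a variable before quoting a figure. With human mannan-binding lectin, 5 mM can exaggerate carboxylated mannan's disadvantage, and 30 mM or more can restore some binding. That isn't established for your pair, and some lectins seem barely affected by oxidation, so test it directly. Your carboxylate is only 0.11 µM, but this excludes only calcium depletion, leaving local association, screening and conformational effects possible.

Run twofold dilutions of both polymers at 5, 30 and 100 mM CaCl₂, maintaining each level from capture through detection. Include matching blanks and a control with EDTA in excess of calcium.

For each buffer, find the concentrations that give equal unsaturated, blank-corrected signals, and divide modified by native to get R. A falling R with a stationary native curve reveals a buffer-dependent deficit. Quote R at the lowest level where it plateaus, adding levels if necessary, and show the full series.

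To check for charge screening, compare 30 mM calcium with 5 mM plus 75 mM extra NaCl. Any claim about living birds also needs physiological calcium.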